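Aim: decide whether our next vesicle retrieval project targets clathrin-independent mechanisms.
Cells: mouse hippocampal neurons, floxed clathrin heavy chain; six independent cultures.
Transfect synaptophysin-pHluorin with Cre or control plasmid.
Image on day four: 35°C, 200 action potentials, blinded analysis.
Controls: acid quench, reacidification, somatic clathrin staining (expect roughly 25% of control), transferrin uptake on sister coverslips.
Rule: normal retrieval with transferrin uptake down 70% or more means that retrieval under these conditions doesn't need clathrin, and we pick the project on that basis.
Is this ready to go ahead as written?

Six independent cultures and blinded analysis should give you a trustworthy retrieval time course. The acid quench and reacidification controls deal with the worry that pHluorin decay reflects acidification rather than internalisation, and 35°C avoids the shift in mechanism you might get at room temperature. My concern is how much clathrin those terminals will still have.

Cre stops new synthesis, but existing protein has to decay, and you expect a quarter of it to remain in the soma on day four. Clathrin is reused after each round of uncoating, so that remainder could do a lot of work. It is also concentrated at terminals, where it may turn over more slowly. Boutons could therefore hold considerably more than 25%, and even 25% might cover a single train of 200 action potentials, though results differ between labs on how well retrieval survives partial depletion.

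The transferrin control looks as though it closes that gap, but it reports mainly on the soma and dendrites, with different cargo, adaptors and local clathrin supply. A 70% fall shows that clathrin has become limiting there. It could easily do so while terminals still have enough. Slowed retrieval would be informative, but normal retrieval is what you would see either if clathrin were dispensable or if the remainder were sufficient. Your rule reads both as independence and commits a project to it.

Waiting longer should deepen the depletion, though it risks sick neurons, so the time point needs to be chosen from what is happening at the synapse.

I wouldn't go ahead under this rule. First run a short time course beyond day four, staining clathrin in transfected, pHluorin-positive boutons, and move the imaging to the earliest day when it approaches background while evoked exocytosis remains healthy. If retrieval is normal then, you have reasonable grounds for the clathrin-independent project. If it slows, clathrin probably contributes under these conditions. If the neurons deteriorate before their boutons are depleted, conclude only that retrieval tolerates partial clathrin loss, and don't choose the project on this experiment.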